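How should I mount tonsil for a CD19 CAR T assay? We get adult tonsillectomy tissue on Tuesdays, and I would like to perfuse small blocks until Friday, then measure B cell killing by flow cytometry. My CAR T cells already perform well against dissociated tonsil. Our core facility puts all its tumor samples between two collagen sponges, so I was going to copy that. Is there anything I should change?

Best answer: Yes, swap the sponges for 0.5% agarose. Sandwiched tonsil sheds its lymphocytes into the medium and survives poorly. Use 300 µL at 40 °C for four 3 mm blocks, wait for it to gel, and start perfusion. On Wednesday, add your CAR T cells to the medium without unwrapping the tissue. The pores look too narrow on paper, but a small number get in, and by Friday you should see fewer live B cells than with untransduced T cells. Only one lab's work backs this, so try both mounts on your first tonsil.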